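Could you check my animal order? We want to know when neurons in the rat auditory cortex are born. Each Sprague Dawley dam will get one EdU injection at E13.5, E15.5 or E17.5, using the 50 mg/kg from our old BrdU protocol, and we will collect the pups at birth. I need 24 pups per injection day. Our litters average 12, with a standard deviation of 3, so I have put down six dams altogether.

Change the dose to 25 mg/kg before you order. EdU is more toxic than BrdU, and one injection above about that level can shrink litters by birth, so your average of 12 may not hold. Doses of 10 to 25 mg/kg have little effect on litter size and still label neurons clearly.

Next, calculate the treated mean as m = L × r, where L is your usual mean and r is the fraction retained. For roughly 95% assurance of N pups, take the smallest number of dams n satisfying n × m − 1.645 × s × √n ≥ N, where s is the standard deviation. With r near one, three dams give a lower bound of about 27 pups. Plan on three pregnant dams per injection day, or nine altogether.

Have them delivered in batches, because the exact dose threshold is uncertain. Compare the first live births with your records, and confirm that E13.5 labels deeper layers than E17.5. If litters are small and labeling is strong, move toward 10 mg/kg.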